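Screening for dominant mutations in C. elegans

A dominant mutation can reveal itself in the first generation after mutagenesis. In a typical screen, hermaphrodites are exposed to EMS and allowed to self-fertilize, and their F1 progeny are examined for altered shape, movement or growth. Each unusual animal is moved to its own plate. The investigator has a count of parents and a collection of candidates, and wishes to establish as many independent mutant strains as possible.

For this purpose, treat the parents at about L2. EMS lesions become fixed as mutations after a variable number of divisions. In young larvae, these divisions occur in the parental germline. After the customary late L4 or young adult treatment, they may occur in the F1 embryo, producing an apparently mosaic animal that looks mutant but transmits nothing. Expect to lose most candidates from adults. The loss from L4s is moderate and less well established.

Hatch bleached eggs overnight without food, then feed for about 16–24 hours at 20°C before treatment, allowing longer for slow strains. L1 to L3 is acceptable. Although young larvae have few germ cells, delayed fixation usually keeps clusters of identical mutants small.

Distribute the parents over many plates and screen throughout the brood. Single several candidates from each positive plate, but count one independent line. Heterozygotes give about three-quarters mutant F2.

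The transmitting fraction is the number of candidates with mutant F2 divided by the number that are fertile. If it is low, treat earlier, and compare stages by independent heritable lines per treated parent.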